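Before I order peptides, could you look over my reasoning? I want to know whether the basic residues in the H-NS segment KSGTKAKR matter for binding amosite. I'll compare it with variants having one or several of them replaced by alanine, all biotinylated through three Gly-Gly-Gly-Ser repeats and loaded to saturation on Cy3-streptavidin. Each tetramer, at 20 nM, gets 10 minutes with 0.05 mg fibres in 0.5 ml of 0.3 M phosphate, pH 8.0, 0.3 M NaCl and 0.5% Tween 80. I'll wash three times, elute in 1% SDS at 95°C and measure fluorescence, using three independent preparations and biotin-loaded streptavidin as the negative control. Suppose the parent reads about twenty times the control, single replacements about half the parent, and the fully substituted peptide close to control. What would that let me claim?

The glycine-serine linkers could adsorb to amosite, and biotin-loaded streptavidin would not reveal this because it lacks them. The fully substituted peptide, however, carries the same linkers on the same scaffold and reads close to control. Linker binding would need to supply much of the twentyfold signal to change the interpretation, and that result shows it supplies very little on its own.

Multivalency is the other consideration. With up to four peptides per streptavidin and three washes, a modest weakening of each contact can noticeably reduce retention. This affects how the size of the decrease is read, but not its direction, since all variants are displayed alike. A halved signal need not mean halved affinity.

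The results would support the claim that the lysines and arginine of KSGTKAKR are collectively required for detectable amosite binding in this tetrameric format and buffer, with each tested residue contributing and none individually indispensable. Retention in high salt, phosphate and detergent shows that the interaction is robust. The data would not distinguish overall positive charge from a particular arrangement of residues, or establish the same requirement in intact H-NS. The peptides can be ordered as planned.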